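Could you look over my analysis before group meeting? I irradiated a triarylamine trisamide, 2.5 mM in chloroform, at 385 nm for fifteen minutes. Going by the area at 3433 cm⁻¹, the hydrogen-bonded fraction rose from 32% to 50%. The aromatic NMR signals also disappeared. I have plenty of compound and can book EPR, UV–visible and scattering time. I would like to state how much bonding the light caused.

For now, write: "Bonding was 32% before irradiation and at most 50% afterwards, an increase of at most 18 points." The true increase could be zero. Even a few percent of radical cations can remove free N–H absorbance from several times as many molecules, apparently by forming mixed-valence aggregates. Deducting the radical fraction therefore fails. Exchange with radicals can also erase your NMR signals.

Here is how to find out more.

1. Split a fresh solution and keep half dark with the same thermal history, since it may assemble unaided. Measure both halves just before irradiation.

2. Collect spectra throughout exposure. Follow ordinary stacks at 3290 and 1655 cm⁻¹ separately from oxidised species near 3200 and 1566 cm⁻¹.

3. Overlay normalised curves for free N–H loss, 1566 cm⁻¹, 820 nm and EPR radical content against TEMPO. Matching curves mean oxidation may explain the loss. They also test the assignments, which have limited support.

4. Run small-angle scattering promptly, before the radicals decay, remembering that it may miss small aggregates.

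Claim light-driven assembly only if both stack bands outgrow the control and scattering agrees.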